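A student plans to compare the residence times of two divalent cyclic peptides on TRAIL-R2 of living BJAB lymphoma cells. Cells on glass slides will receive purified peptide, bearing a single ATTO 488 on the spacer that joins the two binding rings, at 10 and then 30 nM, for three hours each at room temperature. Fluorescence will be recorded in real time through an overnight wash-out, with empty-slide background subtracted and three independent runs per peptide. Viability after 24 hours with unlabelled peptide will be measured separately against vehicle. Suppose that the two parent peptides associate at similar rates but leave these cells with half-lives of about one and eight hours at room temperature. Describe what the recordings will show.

The background-subtracted signal follows the amount of labelled peptide held by the cells, so the wash-out reports how quickly that peptide leaves. Could the dye make the labelled peptides behave differently from their parents? To erase an eightfold difference, it would have to disturb one peptide's binding far more than the other's. Here, each carries a single copy of the same hydrophilic dye on the spacer, outside the rings that contact the receptor, so any effect should be modest and largely shared. Room temperature also slows internalisation and apoptosis, which helps keep the signal tied to surface binding.

Half-lives of one and eight hours correspond to dissociation rate constants of roughly 1.9 × 10⁻⁴ and 2.4 × 10⁻⁵ per second. An overnight wash-out of about 16 hours covers two half-lives even for the slower peptide, enough to measure both.

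Both recordings will rise at 10 nM with similar initial slopes and climb again at 30 nM, to the extent that receptors remain free. The faster-leaving peptide will level off sooner and at somewhat lower occupancy. During wash-out, its signal will halve in about an hour, reach roughly 6% by four hours and be at baseline by morning. The other will retain roughly 70% at four hours and 25% at 16 hours. **The curves will separate clearly, giving residence times of about 1.4 and 11.5 hours, an eightfold difference.**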